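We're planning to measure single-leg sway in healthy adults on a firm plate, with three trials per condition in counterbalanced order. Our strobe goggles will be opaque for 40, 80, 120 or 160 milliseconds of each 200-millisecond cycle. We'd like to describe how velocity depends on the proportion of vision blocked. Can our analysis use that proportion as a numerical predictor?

I always check whether a predictor drags another variable along with it, because the fitted curve would then belong to both. That happens in goggles that fix the clear interval and extend the opaque one. Higher levels also flicker more slowly, which may help explain why healthy sway plateaus and why people with ankle instability may do worse at a nominally easier level.

This entanglement requires the cycle length to change, and yours is always 200 milliseconds. You have 20%, 40%, 60% and 80% occlusion, all at 5 Hz.

Go ahead with occlusion as a numerical predictor in an ordinary mixed model, with participant as a random effect, and let the data determine the curve's shape.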